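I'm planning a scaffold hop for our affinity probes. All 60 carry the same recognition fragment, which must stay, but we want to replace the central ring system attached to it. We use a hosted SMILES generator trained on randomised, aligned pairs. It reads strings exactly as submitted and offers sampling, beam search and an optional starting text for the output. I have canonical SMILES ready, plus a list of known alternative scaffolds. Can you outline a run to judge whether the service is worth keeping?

A quick run could wrongly condemn the service for losing your recognition fragment and leaving the centre unchanged. Aligned training seems to teach left-to-right generators to leave the head of a string alone and modify its tail. Canonical ordering takes no account of which part you need. Lead with the recognition fragment, since that is the piece that must survive.

Most of your effort belongs in preparing the strings. Identify the fragment in each probe with a substructure search. Reshuffle the numbering repeatedly through RDKit's RenumberAtoms, tracking the matched atoms, and save SMILES using canonical=False. Use _smilesAtomOutputOrder to find versions that list the fragment before anything else. Simply choosing a root inside it can send the traversal into the central rings too soon. If no version is uninterrupted, use whichever gets through the fragment fastest. Submit one per probe, as sharing the budget among several has not been evaluated.

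Then put the opening fragment tokens in the starting-text field. Stop before the central ring system, and check that the connection to it stays open. Leave the field blank if you later allow the fragment itself to vary.

Select multinomial sampling, set the temperature to 1.2, and request several thousand outputs per probe, because a few hundred will miss reachable scaffolds. Have the service abandon irreparably invalid partial strings if it can. Otherwise, filter invalid outputs afterwards.

To score a probe, extract Bemis–Murcko scaffolds, remove its own from both the outputs and your reference list, and divide the distinct matches by the remaining reference count. Take the mean across probes, and state separately what they recover together.

There is little direct evidence for this use, so begin with a few probes at the intended output count. Cross both decoders with four treatments: canonical, randomly rooted, fragment-first, and fragment-first with starting text. Adopt the reordering if fragment retention and recall rise together, and judge the service on that run.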